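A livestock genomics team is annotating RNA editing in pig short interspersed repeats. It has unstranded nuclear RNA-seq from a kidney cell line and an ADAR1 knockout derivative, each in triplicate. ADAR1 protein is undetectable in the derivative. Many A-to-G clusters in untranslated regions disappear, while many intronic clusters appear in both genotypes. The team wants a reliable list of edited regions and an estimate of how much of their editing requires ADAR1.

**Question 1. Should the shared clusters be removed as errors?**

No. ADAR2 works in the nucleus and can edit repeats across many transcripts, mainly in introns, even outside the nervous system. It may sustain close to half of cluster editing after a complete ADAR1 knockout. The team needs to sequence an ADAR1/ADAR2 double knockout to see true background. Until then, reproducibly reduced calls are ADAR1-dependent, and persistent calls are unresolved unless genomic variants or misalignment explain them. Precision can only be given as bounds, counting unresolved calls first as false and then as true.

**Question 2. With all three genotypes sequenced, how is the list built?**

Pool the wild-type replicates, merge regions of the same mismatch type within 100 nucleotides, and initially require five sites. Isolated sites need separate evaluation. Because the libraries are unstranded, include both A-to-G and T-to-C. Process C-to-T and G-to-A identically as noise controls.

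Recount the same regions in each genotype as E = G/(A+G) over reference adenosines, using complementary bases for T-to-C. Mark poorly covered regions unevaluable. Accept a cluster when 1 − E(double)/E(wild type) reaches 0.85, whatever the single knockout shows. Label essentially unchanged clusters false and intermediate ones ambiguous. Tune the thresholds until control transitions make up only a few percent of retained clusters.

**Question 3. What does the single knockout tell the team?**

It gives the ADAR1-dependent share, [E(wild type) − E(single)]/[E(wild type) − E(double)], calculated separately for introns and untranslated regions. The remainder is what ADAR2 sustains alone, which may differ from its contribution when ADAR1 is present.

Evidence on the size of that remainder is limited and mixed, so the team should check it in these pig cells by calling clusters independently in each knockout. The excess of editing-type transitions over controls measures surviving editing in the single knockout and should vanish in the double.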